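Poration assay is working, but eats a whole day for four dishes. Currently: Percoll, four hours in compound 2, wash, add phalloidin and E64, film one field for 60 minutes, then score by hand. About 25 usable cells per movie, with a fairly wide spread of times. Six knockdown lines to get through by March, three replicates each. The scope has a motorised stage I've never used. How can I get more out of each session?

Use the stage to film several fields per dish. Four to six should give you 100 to 150 cells from the same hour.

- Take timings without E64. It can roughly double and scatter poration times, and may hide differences between lines. This may not hold in every setup, so first film one control preparation with and without it. Keep a separate E64 arm for whether cells porate at all.
- Set movie length from that E64-free pilot, as 30 minutes may do. Start within about 4 minutes of washout, and keep the full hour until you know whether a knockdown is late.
- Save nearby positions in the multipoint menu, use hardware autofocus if available, and revisit each every 15 to 20 seconds. Without E64, bursting normally follows poration within seconds, so report it as an upper bound. Resolving poration itself needs fewer fields and faster frames.
- Move to a multiwell glass slide, with a control and two or three lines washed together. Let cells settle and slow the stage if they slide. Rehearse on spare cells first.
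- Tighten the invasion window to 1 to 2 hours to reduce age-related spread, and stagger compound 2 additions so holds match.
- Have Fiji report when each cell's phalloidin signal crosses a threshold. Fixed regions should work with E64, but bursting cells need checking in transmitted light. Validate against two hand-scored movies.

Three lines plus a control per session gets you through in six sessions. Use independent preparations for replicates, and record the fraction that never porate. If the stage proves troublesome, a lower-power objective gives more cells per field and usually shows phalloidin entry well.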